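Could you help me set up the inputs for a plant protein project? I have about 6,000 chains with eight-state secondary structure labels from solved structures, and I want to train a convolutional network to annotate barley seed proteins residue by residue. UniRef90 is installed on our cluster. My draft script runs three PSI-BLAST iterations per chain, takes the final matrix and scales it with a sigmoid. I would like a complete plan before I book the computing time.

Change the script to keep the profiles from rounds 1 and 2, and give the network both. Further rounds bring in distant relatives whose local structure can differ from your query's, which probably blurs the signal. Expect round 3 alone to cost one or two points of accuracy, and later rounds to cost more.

1. Search each full sequence against UniRef90 with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and write the matrices with `-out_ascii_pssm`. You want the profile built from each round's own hits. Without the last-round flag, the saved profile is one round behind.
2. Allow thousands of hits, for example with `-max_target_seqs 5000`, because keeping only the top few weakens the profile. An inclusion E-value of 0.001 is a conventional starting value.
3. Try a few chains and confirm that both files appear. When a search converges early, use its first profile twice.
4. Join the two 20-column log-odds blocks to get 40 profile features per residue, then add the one-hot encoding. Avoid the percentage columns, which can cost a couple of points. Leave out the sigmoid too, since it makes strong scores look nearly alike and tends to do slightly worse.
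5. Check these choices on validation chains, because results differ between labs. Compare the stack with each round alone, and raw scores with sigmoid scores. Train with several seeds and bootstrap over chains, especially for the small sigmoid effect. A third block usually just adds computation, but try appending it on a subset if many chains have few hits.
6. Freeze the design and evaluate once on test chains below 25% identity to every training and validation chain. Report that figure, since a heavily reused validation set can flatter you by a few points.

Then prepare the barley proteins in exactly the same way as the training chains.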